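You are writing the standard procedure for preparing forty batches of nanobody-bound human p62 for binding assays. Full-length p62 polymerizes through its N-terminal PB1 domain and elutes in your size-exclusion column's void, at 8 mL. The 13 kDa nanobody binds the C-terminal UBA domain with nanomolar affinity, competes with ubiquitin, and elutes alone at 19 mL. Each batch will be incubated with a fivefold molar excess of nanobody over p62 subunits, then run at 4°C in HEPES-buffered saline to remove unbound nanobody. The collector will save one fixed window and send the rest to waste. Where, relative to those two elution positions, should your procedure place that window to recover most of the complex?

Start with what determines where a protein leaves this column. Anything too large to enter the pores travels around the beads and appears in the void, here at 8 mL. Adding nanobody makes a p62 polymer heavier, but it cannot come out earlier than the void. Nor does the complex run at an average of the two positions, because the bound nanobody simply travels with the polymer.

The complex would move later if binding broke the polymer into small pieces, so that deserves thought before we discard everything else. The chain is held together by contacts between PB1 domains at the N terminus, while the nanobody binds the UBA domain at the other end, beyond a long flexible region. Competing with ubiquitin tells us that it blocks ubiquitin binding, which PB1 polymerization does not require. Forty batches will pass through this one window, though, and the 8 mL figure was measured without nanobody. Does knowing what builds the chain tell us that it survives with nearly every UBA domain occupied? It does not. Distance along a flexible sequence says little about which parts meet in the assembled polymer.

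The domain map gives no warning of what can happen here, and it took an experiment to reveal it. A ubiquitin-competing UBA nanobody can break up p62 oligomers despite an intact PB1 domain. The protein then leaves the void and runs near a PB1 mutant that cannot polymerize, because the loss of assembly far outweighs the added 13 kDa. The mechanism is unknown, and the evidence is too thin to say that every UBA binder does this. Nor can we calculate the new volume, since disordered proteins run anomalously.

Plan the window well after the 8 mL void and ending before the free nanobody at 19 mL, as collecting the void risks losing most of the complex. Fix its edges from one pilot batch, keeping every fraction and finding both proteins together on a gel.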